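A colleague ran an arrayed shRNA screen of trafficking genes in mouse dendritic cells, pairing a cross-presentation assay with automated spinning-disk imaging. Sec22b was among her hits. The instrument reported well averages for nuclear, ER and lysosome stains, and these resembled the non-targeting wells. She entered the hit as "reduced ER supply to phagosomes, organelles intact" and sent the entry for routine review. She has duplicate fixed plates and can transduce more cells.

Review: The hit is worth pursuing, but the annotation goes beyond the stains. Sec22b shRNA can almost abolish storage endosomes containing insulin-regulated aminopeptidase (IRAP) and syntaxin 6 without visibly disturbing ER or lysosomes. IRAP trims peptides, and its compartment delays phagosome maturation, so losing it is enough to produce a hit in this screen.

The essential revision is to replace well averages with single-cell measurements of those two markers. She should co-stain each with Sec22b on the duplicate plates. Companion wells should pair Sec22b with GM130 for Golgi changes, LAMP1 or TAP1 as a stable control and, if possible, EEA1 for ordinary early endosomes.

Program the imager for at least ten planes, with no saturation and one set of exposures across conditions. Segment the cells and plot each marker's mean intensity against remaining Sec22b. Variable silencing then supplies a dose series. The warning pattern is a strong positive correlation for IRAP and syntaxin 6, a weak one for EEA1 and a negative one for GM130. If both storage markers hold steady, this concern largely recedes.

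Syntaxin 6 also resides in the trans-Golgi network. On sum projections, she should divide integrated density by area inside and outside the Golgi, then compare outside-to-inside ratios to separate relocation from general loss.

Should the endosomes be depleted, give fresh cells ovalbumin beads for 20 minutes, chase for zero or 40 minutes, and analyse isolated phagosomes by flow cytometry. Premature LAMP1 and Rab7 with faster ovalbumin loss would resemble IRAP deficiency. Phagosomal calnexin or TAP will test ER supply separately. Ideally, include IRAP-knockout cells. An inhibitor is unsuitable because it lowers presentation without detectably altering maturation.

Finally, require knockout confirmation or rescue of both endosomes and presentation by shRNA-resistant Sec22b. Evidence for the depletion is limited to one hairpin with reported off-target effects, and it has not been shown to cause the presentation defect.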